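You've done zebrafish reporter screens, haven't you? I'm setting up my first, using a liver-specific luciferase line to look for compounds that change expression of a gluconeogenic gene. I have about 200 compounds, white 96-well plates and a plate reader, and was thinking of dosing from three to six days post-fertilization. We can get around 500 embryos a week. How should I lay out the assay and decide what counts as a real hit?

I haven't run screens myself, but I'd start with one larva per well, four larvae per compound, at 10 µM in 200 µL of buffered E3 with 0.1% DMSO. Twenty compounds plus eight vehicle and eight positive controls fill a plate, so ten plates will take about three weeks, allowing for losses. Scatter the controls and replicates, and humidify the plates to limit edge effects.

I'd dose from day 4 to day 6, when the liver is functional and yolk depletion is turning on gluconeogenesis. Starting on day 3 risks more developmental effects. Check that your animal approval covers day 6.

Spend the first week on controls, using unfed larvae from a homozygous outcross for uniform copy number. Try dexamethasone or isoprenaline at around 10 µM as inducers. Add about 0.5 to 1 mM luciferin, find the signal plateau, and read at the same time each day. If live readings are too noisy, use a lysis assay or more larvae.

Normalize log signal to each plate's vehicle median, and shortlist compounds that change it at least twofold and by three robust standard deviations. Inspect the larvae first, since sickness or a small liver mimics repression.

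A real hit repeats in a fresh clutch, shows a dose response and changes the endogenous transcript by qPCR. Counterscreen against constitutive luciferase too, because luciferase inhibitors can lower or, by stabilizing the enzyme, raise the signal.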